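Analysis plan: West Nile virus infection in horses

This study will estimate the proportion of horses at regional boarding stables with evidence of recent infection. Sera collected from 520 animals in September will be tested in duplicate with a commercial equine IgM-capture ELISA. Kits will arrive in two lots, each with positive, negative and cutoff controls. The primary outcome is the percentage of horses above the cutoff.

A run's negatives will enter the analysis only if an independently confirmed West Nile IgM-positive horse serum reads positive in that run. We will choose a weak, consistent serum, since a strong one could mask declining sensitivity, and pair it with a known negative.

The insert's criteria may be insufficient. Controls made of biotinylated IgM generate color without antigen or detection antibody, so they can pass while every infected horse is missed. We will establish their composition from the supplier or by omitting those two reagents and looking for persistent signal.

Each lot must first classify 8 to 10 known sera correctly, covering negative, weak and strong results. We will plot the independent positive's optical density and cutoff ratio by run and lot, investigating values more than three standard deviations from the mean of good runs.

Samples from rejected runs will be coded as unverified and retested before prevalence is calculated. Counting them as negative would roughly halve the estimate if a failed lot covered half the horses. Infections sampled before IgM develops will still be missed.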